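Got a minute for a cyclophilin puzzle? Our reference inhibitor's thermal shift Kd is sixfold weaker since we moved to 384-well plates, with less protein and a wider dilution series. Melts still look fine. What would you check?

I'd suspect the new dilution series first. Insoluble top doses or losses to plastic, especially with cyclosporin A, make binding look weaker while melts stay clean. Dilute fresh stock in DMSO, then transfer directly into the wells at constant final DMSO.

Before pipetting, though, refit only the old concentration range, using the new protein concentration and the same unfolding enthalpy and reference temperature. If Kd recovers, the added doses or fit settings were responsible.

Otherwise, cross old and new dilution methods with both protein concentrations on one plate. If the error follows protein, suspect adsorption or excess dye, and restore the protein or reduce the dye. If everything reads weak, check the ramp rate and seal against the old format. A shifted ligand-free Tm also points to assay conditions.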